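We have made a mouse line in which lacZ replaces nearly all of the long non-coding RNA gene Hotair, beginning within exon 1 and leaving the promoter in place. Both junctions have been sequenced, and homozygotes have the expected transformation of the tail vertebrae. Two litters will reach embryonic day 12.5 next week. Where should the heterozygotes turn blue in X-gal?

Consider how each observation arises. The skeletal phenotype requires only that functional RNA be lost. Blue stain requires that the edited locus be transcribed, processed and translated. The first can happen without the second, so neither the vertebrae nor the junctions validate the reporter.

Keeping the promoter does not close that gap, since exon 1 and the first intron may hold regulatory or splicing elements. Deleting more therefore makes a surer null while potentially costing you the reporter.

It follows that the prediction must come from the exact allele. At Hotair, replacement from exon 2 reports in the tail bud and genital tubercle, whereas near-complete replacement from exon 1 fails. Yours matches the latter, so expect little or no specific staining. The mechanism is untested, and the evidence covers only this locus.

To check, stain about five heterozygotes for up to 24 hours beside wild-type littermates and a proven lacZ line. If they stay blank while the positive control stains and stage-matched wild types contain the RNA, map expression by in situ hybridization and keep the line for phenotyping.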